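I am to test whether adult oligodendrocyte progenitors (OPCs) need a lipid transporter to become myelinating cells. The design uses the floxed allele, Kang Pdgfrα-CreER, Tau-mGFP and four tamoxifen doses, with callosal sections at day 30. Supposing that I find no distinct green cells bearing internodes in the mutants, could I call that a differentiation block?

I would be reading absence from a labeling combination that I haven't validated. A driver's specificity may not survive a change of reporter, and cells can vanish because everything around them is bright.

That is a known risk here, albeit on thin evidence. Kang is specific with Rosa26-YFP but can give widespread GFP with Tau-mGFP, at day 7 or 30 and even with one dose, possibly through neuronal recombination. I could declare a block while normal oligodendrocytes sat hidden in the section.

I'll pilot Rivers Pdgfrα-CreERT2 for tracing, using PDGFRα staining to separate the OPCs it labels from their progeny. As it recombines only about half of OPCs, I'll measure deletion independently of GFP. Then I'll test Kang mice without Tau-mGFP, giving EdU water (0.2 mg/mL) from day 7 for about 24 days. An early block should lower the density of EdU-positive, CC1-positive cells, whereas a later failure to form sheaths might show only in the Rivers tracing.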